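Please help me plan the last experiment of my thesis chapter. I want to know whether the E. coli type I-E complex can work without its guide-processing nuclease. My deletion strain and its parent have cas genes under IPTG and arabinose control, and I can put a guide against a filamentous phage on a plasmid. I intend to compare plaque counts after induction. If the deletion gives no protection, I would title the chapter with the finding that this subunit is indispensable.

That title needs more than plaques. In this system, a strain lacking the processing nuclease, Cas6e, can give no plaque protection and still reduce transformation by a target plasmid about tenfold. This happens even though the intact system has a much larger effect against phage than against plasmids. If your deletion is plaque-negative, proceed as follows.

1. Supply the guide independently of processing, for example as a transcript ended by a terminator. Otherwise a negative result could simply reflect a lack of usable guides.
2. Prepare an empty vector, a derivative carrying your protospacer with a functional PAM, and an escape version with a single protospacer mutation that abolishes targeting. All must be compatible with the guide plasmid.
3. Induce the cas genes in both deletion and parent before making the cells competent. Start with 1 mM IPTG and 1 mM arabinose.
4. Electroporate 10 ng of each plasmid separately into each strain and select for the incoming plasmid.
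5. Calculate colonies per microgram by dividing the count by 0.01 micrograms and by the fraction of the recovered culture plated.
6. Repeat at least three times. Within each strain, divide the escape and empty efficiencies by the target efficiency to get the fold drop.

The comparison within each strain matters most. The escape plasmid enters the same competent cells and differs from the target by one mutation, so it excludes poor competence and nonspecific insert effects. Expect the parent to show a drop of roughly 100-fold, with escape transforming like empty. Should either control fail, examine induction and the DNA preparations.

Choose the title from these counts. No drop beside a working parent supports saying that interference is undetectable under your conditions. If you see the smaller, target-only drop that this kind of strain can give, title the chapter with the finding that interference persists, weakened, without Cas6e.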